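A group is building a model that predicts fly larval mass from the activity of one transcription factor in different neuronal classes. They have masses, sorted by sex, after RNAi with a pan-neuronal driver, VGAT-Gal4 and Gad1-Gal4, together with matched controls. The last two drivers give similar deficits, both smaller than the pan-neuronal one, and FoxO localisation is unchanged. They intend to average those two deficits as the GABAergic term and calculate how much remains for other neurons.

A deficit arises from all the cells a driver labels. In larvae, these common lines label different, only partly GABA-positive populations, and only VGAT-Gal4 includes the growth-regulating insulin-producing cells (IPCs). Assuming additivity within each sex, the deficits are:

D(VGAT) = I + V

D(Gad1) = G

Here I comes from IPCs, V from the remaining VGAT-Gal4 cells, and G from Gad1-Gal4 cells. Equal deficits imply only I + V = G, which can hold even when V is zero. Their average therefore cannot define a GABAergic term. Nor does normal FoxO make I zero, since IPCs may influence size independently of insulin-like peptides.

Separating the unknowns requires more measurements. Estimate I with Ilp2-Gal4 knockdown, remembering its weak nerve cord expression. Estimate V by adding Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 knockdown, with matched controls. This application is unproven, so verify restored protein in IPCs, because incomplete protection inflates V.

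Finally, test additivity by combining Ilp2-Gal4 with Gad1-Gal4. Their shortfall from the pan-neuronal deficit provisionally estimates the remainder. Label G "Gad1-Gal4-expressing cells" in the model.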